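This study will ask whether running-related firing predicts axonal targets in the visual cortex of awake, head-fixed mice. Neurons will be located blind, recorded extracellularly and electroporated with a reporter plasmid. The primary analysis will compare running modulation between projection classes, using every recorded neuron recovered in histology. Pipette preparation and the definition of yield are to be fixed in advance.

Yield will count labelled neurons, since detection does not demonstrate transfection. In anaesthetised mouse cortex, saline and ACSF pipettes detect neurons but fail to label them, whereas potassium gluconate internal solution produces labelled cells. Saline is unproven in awake animals, and failure would leave us no axons to classify.

All sessions will therefore use 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP (pH 7.3, 290 mOsm), with 0.1–0.2 µg/µl plasmid and 250 µg/ml Alexa-594, filtered at 0.2 µm.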